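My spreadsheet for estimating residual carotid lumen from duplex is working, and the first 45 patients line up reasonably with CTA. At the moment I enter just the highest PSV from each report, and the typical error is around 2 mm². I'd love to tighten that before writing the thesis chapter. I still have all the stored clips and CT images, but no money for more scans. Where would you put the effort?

I'd put the effort into adding lesion length and a measure of flow. In stenoses of 50% or more, longer lesions tend to run faster at the same area, so PSV alone makes them look too tight. That doesn't hold everywhere, so check your current errors against length. First, though, remeasure about 15 CTAs blind, ideally with a second reader. If repeat areas differ by 1.5 to 2 mm², the reference is your main limit and deserves the time instead.

Then I'd work in this order:

- Standardise the CT areas. Measure perpendicular to the centreline on thin slices with one window rule, and flag heavy calcium, which makes the lumen look smaller.
- Add total lesion length. Measure the entire narrowing where it looks longest, and flag lesions under about 7 mm, where length seems not to matter. Test the idea using CT, but for a duplex-only model use diastolic ultrasound frames, checked against CT and a second reader.
- Reread the velocities. The highest reported PSV favours noise and bad angles, so average three beats (five or more in atrial fibrillation) and flag angles above 60 degrees.
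- Account for flow. The ICA/CCA ratio is the easiest addition. If you have clean distal ICA traces, try distal area multiplied by distal PSV and divided by stenotic PSV, which estimates the throat area by continuity.

Fit log area against log PSV, which suits the roughly inverse relationship, and add log length and flow one at a time. Also try area = 0.31 × length/(PSV − 2.02), in mm², mm and m/s, refitting the constants by regressing PSV on length/area. It's rough, and fails near or below 2.02 m/s. With 45 patients, stop at three predictors, chosen before you look at the results. Handle near-occlusions separately because their velocities can fall, and flag contralateral stenosis of 50% or more, which can raise them. If the clips don't show length well, try EDV or a directly measured B-mode lumen, though EDV can rise with length too.

Judge each version by leave-one-patient-out error, and recalculate your current 2 mm² that way too, since it's optimistic if it came from the fitted data. Report Bland-Altman limits alongside it. If nothing beats PSV alone, keep the simple model, because that comparison and the CT repeatability still make a sound chapter.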